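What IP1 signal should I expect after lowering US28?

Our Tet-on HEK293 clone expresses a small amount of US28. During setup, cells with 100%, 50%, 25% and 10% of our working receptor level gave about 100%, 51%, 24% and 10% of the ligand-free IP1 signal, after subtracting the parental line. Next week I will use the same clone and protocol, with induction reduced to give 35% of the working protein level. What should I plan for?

Read the answer from your setup measurements: expect about 35% of the receptor-dependent signal. Your new condition lies between two measured points, and signal follows protein across that whole range.

Scaling by protein goes wrong when a strongly constitutive receptor is abundant enough to behave as though much of it were spare, probably because a downstream step is nearly saturated. Highly expressed US28 can keep about half its inositol phosphate output after a tenfold reduction. In your clone, however, halving the receptor already halves the output, so there is no plateau to correct for.

Go ahead with the ordinary calculation, using IP1 concentrations from your standard curve:

Expected IP1 = parental + 0.35 × (working level − parental).

Check that this concentration falls within the useful range of the kit. Include parental cells and cells at the usual induction on the same plate, and blot sister wells to confirm that you reached 35%. You would need a fresh calibration if you moved to higher expression or changed the accumulation time.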